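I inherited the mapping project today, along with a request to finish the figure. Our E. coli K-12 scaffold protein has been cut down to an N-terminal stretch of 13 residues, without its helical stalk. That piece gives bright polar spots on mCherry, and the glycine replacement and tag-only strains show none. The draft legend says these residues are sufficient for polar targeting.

Spots like these can arise when weak binders are held in pairs. The stalk may have done that originally, and mCherry, which seems slightly self-associating, could be doing it now. My controls would be blank either way. The precedent is slim, so I should test it.

I'll move the stretch onto monomeric superfolder GFP with arginine at 206, plus matched dimerizing versions carrying alanine 206 or N149Y, and compare them at similar protein levels. If the monomer makes spots, no added dimerizer is needed. If only the other two do, and their free tags don't, my legend becomes "sufficient when dimerized."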